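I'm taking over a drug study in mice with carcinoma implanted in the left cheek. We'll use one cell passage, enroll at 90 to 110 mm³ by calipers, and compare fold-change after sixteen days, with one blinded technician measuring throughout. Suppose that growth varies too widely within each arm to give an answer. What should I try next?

Before tightening anything, I should ask what the entry number contains. It describes a whole bulge but is labeled as one component. Such totals stay respectable even when that component nearly vanishes, because other material fills them out. A pellet of viral shell protein can look convincing without any recognizable particles having formed, probably because protein-laden membrane debris spins down too.

My filler is muscle. Apparently identical mice could start with quite different burdens, all tending to be overstated, and I might discard a useful drug as inconsistent.

A narrower window or duplicate readings won't help, since 100 mm³ in the cheek often means almost no tumor. I'd try baseline CT with automated mirror-image subtraction, enroll above its floor, and randomize in blocks of imaged size. That should reveal any hidden starting spread. Ratios would come only from scans. If I can't get the scanner, I'll randomize on a set day and compare time to a large threshold, abandoning fold-change.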